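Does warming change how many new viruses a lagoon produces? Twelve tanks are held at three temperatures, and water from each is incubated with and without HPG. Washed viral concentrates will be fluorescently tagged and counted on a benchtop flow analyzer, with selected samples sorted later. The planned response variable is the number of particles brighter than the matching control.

The expected count is C = Vp + F, where V is the number of new virions analyzed, p is their probability of crossing the threshold and F counts false positives. The control estimates F, but subtracting it leaves Vp.

For bright cells, p can approach one after a 30-minute click. Virions cluster near the detection limit, so the same treatment can miss many. Increasing p requires more attached dye per virion or a lower background. Dilute dye probably lowers background but reacts slowly. The reaction must therefore run longer, and its Cu(I) must be protected from oxygen throughout.

Accordingly, sparge every solution with argon and freshly combine each sample with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide, all final in about 250 µL. Leave tightly closed, nearly full tubes for six dark hours at room temperature. Wash, add SYBR Gold, refrigerate and measure within 12 hours, treating controls identically.

Six hours is provisional and does not guarantee p = 1. Compare both durations on split samples at unchanged settings.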